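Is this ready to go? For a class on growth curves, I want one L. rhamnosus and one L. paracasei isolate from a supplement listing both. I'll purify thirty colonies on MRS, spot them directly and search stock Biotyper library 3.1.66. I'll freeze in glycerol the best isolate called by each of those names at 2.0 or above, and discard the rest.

You're separating sister species by their likeness to stored patterns, and such searches can confuse neighbours, probably because there is little to tell them apart. On your setup, L. rhamnosus sometimes misses its own numerous entries. A probiotic isolate reported as L. zeae at 1.7–2.0 is most likely L. rhamnosus, and that is what you would test for first.

This causes trouble when someone has to interpret that call, or count every colony of a species. You will do neither, since you keep only isolates actually called L. rhamnosus or L. paracasei. The known error runs one way, and those two names are dependable under exactly your conditions. At worst you'll throw away a few usable colonies.

Run it as written, and label the two stocks with the names the instrument gives.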